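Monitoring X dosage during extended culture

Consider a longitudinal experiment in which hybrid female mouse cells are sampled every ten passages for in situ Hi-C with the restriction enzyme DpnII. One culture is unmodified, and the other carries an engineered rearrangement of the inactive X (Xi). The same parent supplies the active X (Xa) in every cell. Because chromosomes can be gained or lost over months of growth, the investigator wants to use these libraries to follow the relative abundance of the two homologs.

Estimate Xi/Xa at every passage from interchromosomal (trans) pairs alone. Intrachromosomal (cis) pairs can exaggerate Xi abundance, and more so when its folding has been altered. Total read counts may therefore suggest a gain, which division by the unmodified culture will not reliably remove.

Retain deduplicated trans pairs with mapping quality of 30 or more at both ends, omitting those between the X homologs. Assign each end by its own variants. With I and A denoting counts from the parents supplying the Xi and Xa, compute

Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)],

where the sums cover autosomes without clearly outlying allelic ratios. Reassess that set at each passage, and judge departures from 1 against the scatter of equally normalized autosomes.

The bias is known from limited DNase Hi-C evidence, and its size may differ with DpnII. Check by repeating the calculation on all pairs and on cis pairs. Trans counts may themselves respond to nuclear position and are untested for small emerging subpopulations, so confirm any trend with genomic DNA or chromosome counts.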